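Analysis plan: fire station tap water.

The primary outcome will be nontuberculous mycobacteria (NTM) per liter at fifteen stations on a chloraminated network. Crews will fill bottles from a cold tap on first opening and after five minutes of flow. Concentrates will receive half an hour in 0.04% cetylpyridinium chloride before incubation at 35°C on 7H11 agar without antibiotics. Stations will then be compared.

Verification will precede comparison. With this protocol, one chloraminated network's low-count buildings give mainly NTM, yet mass spectrometry confirms fewer than one in ten first-draw isolates from its highest-count taps. Our network could share that pattern.

About 20 random colonies per flush stage will be acid-fast stained with an NTM control. Counts will stand if nearly all are positive and several prove to be NTM. Failing that, we will identify a random tenth or more per sample. Because low adjusted values cannot demonstrate scarcity, no station will be declared clear. We will publish both the raw count and count × (NTM isolates ÷ isolates analyzed).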